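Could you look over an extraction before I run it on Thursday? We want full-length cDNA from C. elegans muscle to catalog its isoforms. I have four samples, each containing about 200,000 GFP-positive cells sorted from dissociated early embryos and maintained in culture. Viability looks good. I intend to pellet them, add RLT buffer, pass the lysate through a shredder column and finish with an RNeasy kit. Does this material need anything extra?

Your plan is fine as written. Extraction goes wrong with whole worms when a warm detergent and proteinase K incubation is used to breach the cuticle, which can degrade RNA while leaving yield normal. Those animals should be bead-milled undigested. Your dissociated embryonic cells have no cuticle, so RLT will lyse them and inactivate nucleases promptly.

Remove the medium, immediately add 350 µL of RLT with 1% beta-mercaptoethanol, vortex, shred and purify as usual. Run your normal concentration and electrophoresis checks before making cDNA.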